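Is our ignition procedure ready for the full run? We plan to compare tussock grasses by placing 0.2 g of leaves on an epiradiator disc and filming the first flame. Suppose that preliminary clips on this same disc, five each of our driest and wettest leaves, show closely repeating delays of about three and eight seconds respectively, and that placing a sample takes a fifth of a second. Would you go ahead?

Yes. Direct placement fails when leaves flame as they land, as grass leaves do on a 500 W epiradiator, and the remedy then is a wire mesh 1 cm above the disc. Under your supposition, though, even the driest leaves wait about fifteen times as long as placement takes, and the delays repeat at both moisture extremes. That is exactly what makes a bare disc suitable, whatever the reason yours behaves this way. Keep the heater settings and sample preparation unchanged, count frames from placement to flame, and run all your species on the disc.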